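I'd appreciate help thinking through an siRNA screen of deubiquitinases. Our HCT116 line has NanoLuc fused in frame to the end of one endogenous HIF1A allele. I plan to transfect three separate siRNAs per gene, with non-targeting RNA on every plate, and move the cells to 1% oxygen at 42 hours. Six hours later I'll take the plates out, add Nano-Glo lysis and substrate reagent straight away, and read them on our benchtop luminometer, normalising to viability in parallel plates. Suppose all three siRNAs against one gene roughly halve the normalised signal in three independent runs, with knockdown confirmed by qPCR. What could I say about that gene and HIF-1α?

Because NanoLuc is fused to endogenous HIF-1α, its light should follow the abundance of the tagged protein. Three independent siRNAs giving the same effect make an off-target explanation unlikely, and viability normalisation accounts for simple cell loss.

NanoLuc does require oxygen, so hypoxia could in principle dim it independently of protein amount. Here, however, the reaction takes place in room air after lysis in air-equilibrated reagent, and the enzyme needs no oxygen-dependent maturation beforehand. To produce this result, one gene's knockdown would have to leave its lysates far poorer in oxygen than control lysates on the same plate. There is no plausible reason for that.

Reoxygenation is another consideration, because HIF-1α is degraded within minutes in air. Adding reagent straight away keeps that interval short, and lysis dilutes and disrupts the degradation machinery. Any small loss is shared with the non-targeting wells. A spurious halving would require a delay of about one extra half-life in the same gene's wells in every run, which is unlikely with this handling.

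The supported conclusion is that knocking down this gene lowers HIF-1α protein, as measured from the tagged allele, by about half in HCT116 cells after six hours at 1% oxygen. The gene is therefore needed for full hypoxic accumulation of HIF-1α and is a good candidate positive regulator. The screen does not establish that its product directly deubiquitinates or stabilises HIF-1α, since reduced transcription, reduced translation or an indirect effect on turnover would look the same. An immunoblot of untagged HIF-1α would extend the finding to the native protein, while HIF1A mRNA measurement, a half-life comparison and rescue with wild-type versus catalytically inactive enzyme would address the mechanism.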